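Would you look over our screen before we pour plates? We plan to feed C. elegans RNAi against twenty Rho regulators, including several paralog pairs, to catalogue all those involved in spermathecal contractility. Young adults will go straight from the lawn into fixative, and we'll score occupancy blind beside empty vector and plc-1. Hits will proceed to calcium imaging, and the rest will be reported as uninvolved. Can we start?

Your negatives would rest on a snapshot taken after the action is over. Whenever a second agent can finish the same task, that snapshot undersells the first. People studying annexin A2 run into this: they inhibit a protease that really does cleave it, and still see cleavage because another enzyme makes a near-identical fragment.

For you, the second agent may be the body wall, helping embryos along while the worms roam the lawn. Your catalogue could come out short, with real regulators published as uninvolved.

A knockdown can have control-level occupancy and yet fail over half its transits in immobilized worms. The example is a single gene and the explanation is unproven, but please change your exclusion rule. Advance hits as planned, then film the negatives, beginning with paralogs of hits. Use 5% agarose and 0.05 µm beads, recording one of the first three ovulations for up to 30 minutes beside mounted controls. Take five movies each, and ten or more if anything looks odd. Report whatever you can't film as unresolved.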